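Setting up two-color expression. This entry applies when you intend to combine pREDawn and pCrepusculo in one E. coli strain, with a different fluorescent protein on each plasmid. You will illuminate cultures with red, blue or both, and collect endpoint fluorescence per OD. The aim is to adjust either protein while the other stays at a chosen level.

Watch for a weaker blue-circuit reporter whenever red is off. This occurs in CmpX13 with YPet on pREDawn and DsRed on pCrepusculo, so fixed blue does not ensure fixed output. Suppression by cI and the load of pREDawn's expression are possible causes, but neither is confirmed.

To fix it, exchange pREDawn for inverter-free pREDusk and use moderate blue. Red then turns expression off, and the ceiling drops about sevenfold. Check both reporters across all pairings of your red and blue levels, including zero. Keep pREDawn only when you need it and three replicate grids show no response to the wrong color.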